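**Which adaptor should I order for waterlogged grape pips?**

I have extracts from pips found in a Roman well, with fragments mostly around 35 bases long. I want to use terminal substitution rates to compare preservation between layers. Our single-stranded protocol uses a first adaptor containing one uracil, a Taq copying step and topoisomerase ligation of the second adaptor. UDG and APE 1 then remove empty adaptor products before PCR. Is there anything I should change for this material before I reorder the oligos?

**Best answer**

Order the first adaptor with a dSpacer, a stable abasic analogue, in place of the uracil, and leave out both enzymes. It should be short, 5′-phosphorylated and HPLC-purified.

The deaminated cytosines you want to count are uracils too, so UDG attacks them. Copying first sounds protective, but topoisomerase attaches the second adaptor to the original strand, and the copy is only finished after digestion. You can lose nearly all the 3′ C-to-T rise while yield, insert size and mapping seem fine. The 5′ rise survives, for reasons nobody has established. Your preservation scores would therefore partly reflect the preparation.

Ligate the new adaptor, copy with Taq, add the second adaptor and purify. Hold the PCR mix at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase.

Your poorest pips may give more dimers this way, so include a blank and an input dilution series. The evidence for the damage effect is narrow, so sequence a few libraries shallowly and confirm that C-to-T climbs at both ends before comparing layers.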